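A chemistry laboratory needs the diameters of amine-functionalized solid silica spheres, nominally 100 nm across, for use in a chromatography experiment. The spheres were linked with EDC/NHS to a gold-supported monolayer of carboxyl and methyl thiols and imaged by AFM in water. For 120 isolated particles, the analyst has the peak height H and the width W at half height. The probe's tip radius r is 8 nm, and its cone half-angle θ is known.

These spheres are solid silica, so attachment forces cannot appreciably deform them. Soft vesicles on the same monolayer can spread, rupture or be captured selectively, which is why poly-L-lysine/glutaraldehyde on mica is a better starting point for them. With no membrane present, ordinary rigid geometry applies, and the gold can stay.

A sphere of radius R resting on a plane has its summit at 2R. The probe touches both plane and summit with its apex, so H = 2R.

At half height, the apex is level with the sphere's center and displaced sideways by W/2. Since R greatly exceeds r, contact occurs on the cone's flank. The center of the tip's rounded end lies r above the apex and r inside that flank. Projecting the separation of the two centers onto the flank's normal gives (W/2) cos θ + r sin θ = R + r.

The lateral diameter is therefore D = 2R = W cos θ − 2r(1 − sin θ).

Report the distribution of H as the particle diameters, using D as a cross-check.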